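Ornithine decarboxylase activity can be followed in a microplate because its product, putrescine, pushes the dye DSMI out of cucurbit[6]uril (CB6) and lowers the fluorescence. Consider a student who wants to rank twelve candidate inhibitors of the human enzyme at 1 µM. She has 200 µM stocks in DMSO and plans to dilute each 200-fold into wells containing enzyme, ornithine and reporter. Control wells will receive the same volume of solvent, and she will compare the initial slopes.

Her plan gives 0.5% DMSO, which removes about nine tenths of the signal before any putrescine forms. DMSO competes with DSMI for CB6, halving fluorescence near 0.056%. Matched controls are equally dim, so they cannot restore the measuring range.

She should keep DMSO at or below about 0.005% at detection, using aqueous stocks or delivering 1 µM from 20 mM stocks. Otherwise, she should run the reactions without reporter and dilute timed samples at least 100-fold into CB6/DSMI, confirming that putrescine remains detectable. These thresholds rest on limited evidence, so she should titrate DMSO against her own reporter.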